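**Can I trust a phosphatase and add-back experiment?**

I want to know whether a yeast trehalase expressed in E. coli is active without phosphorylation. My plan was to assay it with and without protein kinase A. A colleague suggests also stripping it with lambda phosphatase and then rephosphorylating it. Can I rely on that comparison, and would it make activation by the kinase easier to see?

Activity in a no-kinase tube comes from the protein plus any phosphate it brought with it. The plant ligase SINA2 brings enough from E. coli to support much of its activity in vitro, so omitting the phosphatase makes that activity look independent of phosphorylation. Your trehalase may or may not do the same.

The comparison is a sound way to find out. Save some untreated enzyme, and incubate portions with and without lambda phosphatase for two hours at 30 °C. Remove the phosphatase, then treat some stripped enzyme with PKA and ATP, alongside a kinase-dead control. Measure phospho-Ser/Thr signal, tag signal and trehalose hydrolysis on equal amounts. Loss and recovery of both phospho-signal and activity show that phosphate supports activity, although a strict requirement calls for testing site mutants.

I wouldn't count on a clearer kinase response, and SINA2 gains activity from its kinase even without stripping. Run the comparison to learn what the starting activity depends on, and switch to the stripped baseline if phospho-signal or activity falls below the mock.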